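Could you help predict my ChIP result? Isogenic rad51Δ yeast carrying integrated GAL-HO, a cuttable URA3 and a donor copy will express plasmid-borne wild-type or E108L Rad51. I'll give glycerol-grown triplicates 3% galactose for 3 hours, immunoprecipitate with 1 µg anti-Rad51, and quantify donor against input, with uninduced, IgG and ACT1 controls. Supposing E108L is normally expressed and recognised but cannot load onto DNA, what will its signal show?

Let's follow a cell through the three hours. Growing in glycerol, it has no glucose repression to overcome, so galactose switches on HO promptly and URA3 is usually cut within about an hour. The ends are resected and coated with RPA, and the damage checkpoint holds the cell before anaphase. Wild-type Rad51 then replaces RPA, searches for homology and pairs with the donor, which is why we can recover donor DNA with the antibody. In our E108L cell, cutting and resection still happen, but no filament forms to carry Rad51 there.

Could the mutant simply receive fewer breaks? HO expression and cleavage are upstream of Rad51, and these strains are isogenic and induced identically. Cutting would have to fall severalfold to imitate a loading failure, and we have little reason to expect that. If anything, unrepaired breaks will persist longer in the mutant. A qPCR across the cut site in the input DNA would confirm comparable cleavage.

Are the cells still in the right state when we collect them? The mutant may eventually die from its break, but at three hours it should be arrested and intact, with its uncut donor still present in the input. Meanwhile, repair from a separate donor takes hours, so we should still catch wild-type cells with Rad51 engaged there and have a useful positive comparison.

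We therefore expect E108L to give a background donor signal, close to its uninduced value and to ACT1, with roughly onefold enrichment on induction, while wild type rises clearly. The raw percentage of input may sit a little above IgG because the antibody still captures free Rad51 and some incidental chromatin, but that should appear at ACT1 too. This result would fit your loading defect, although showing that the failure lies in loading rather than donor pairing would also require primers beside the break.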